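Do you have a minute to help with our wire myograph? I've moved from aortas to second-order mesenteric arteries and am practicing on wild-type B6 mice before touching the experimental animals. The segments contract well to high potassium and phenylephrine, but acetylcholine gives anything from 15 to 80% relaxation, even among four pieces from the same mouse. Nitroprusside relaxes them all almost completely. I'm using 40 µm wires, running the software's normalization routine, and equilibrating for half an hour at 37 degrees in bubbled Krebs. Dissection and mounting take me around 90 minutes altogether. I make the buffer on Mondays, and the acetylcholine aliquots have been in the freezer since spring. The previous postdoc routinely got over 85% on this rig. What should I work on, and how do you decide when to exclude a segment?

Work on your dissection and mounting first. Good contraction and nitroprusside responses with variable acetylcholine relaxation point to endothelial damage, and old reagents wouldn't explain differences within one mouse.

Keep the tissue in cold Krebs, hold it only by the fat, and avoid stretching it. Use straight wires with clean, unburred tips, slide the second along the first without scraping the wall, and keep air out of the lumen. Ninety minutes is acceptable while learning. Log mounting order, chamber and any snags: worse late segments suggest delay or fatigue, while one consistently poor chamber needs cleaning and a force calibration, since miscalibration can cause overstretching.

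Make Krebs daily and fresh acetylcholine stock anyway, and confirm pH 7.4 in the bath. Preconstrict consistently to about 70 to 80% of maximum, because excessive tone blunts relaxation. If the scatter persists, have an experienced colleague mount two segments alongside two of yours.

Fix exclusion criteria beforehand. A common requirement is stable preconstriction and at least 70 to 80% relaxation to 10 µM acetylcholine, and I'd practice until most segments pass. If your experimental animals might have endothelial dysfunction, however, that cutoff would discard the phenotype. For that study, exclude only for weak potassium contraction, unstable tone or recorded mounting damage, applying the same rules blind to all groups.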